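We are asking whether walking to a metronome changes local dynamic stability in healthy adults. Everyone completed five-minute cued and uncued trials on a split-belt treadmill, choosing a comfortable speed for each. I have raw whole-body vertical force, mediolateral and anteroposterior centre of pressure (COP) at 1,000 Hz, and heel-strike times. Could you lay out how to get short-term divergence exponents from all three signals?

Your most important decision is where to fit each curve. The steep portion typically ends near 0.5–0.75 stride for vertical force, near 1.5–2 strides for mediolateral COP, and later, at no established value, for anteroposterior COP. A single step or stride window therefore measures different parts of each. Guessing from waveform period can put the bend about twofold too early for the first two, and fourfold or more for the third.

1. Cut every trial to the same number of strides, say 150. Leave the data unfiltered and spline-resample to 200 points per stride.
2. Set a separate delay for each signal at its first mutual information minimum. Choose the embedding dimension by false nearest neighbours, expecting about five.
3. Match each embedded point to its nearest neighbour in another cycle. Average the natural logarithms of the pairs' distances t strides later to obtain y(t).
4. Plot y(t) until it flattens, giving anteroposterior COP the longest run. Stopping early would understate its height.
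5. Calculate R = max(y) − y(0). Fit a straight line from the first crossing of y(0) + 0.1R to the first crossing of y(0) + 0.9R. Its slope is the exponent per stride. Working from y(0) keeps measurement units from shifting the window.
6. Display each line over its curve to verify that it covers the steep portion. The rule is unsuitable if a prolonged, slow rise provides most of R. Because the curves fluctuate, repeat with somewhat different thresholds and curve lengths.
7. Compare cued and uncued walking, testing speed as a covariate. Speed has been linked to vertical and anteroposterior exponents and could hide a metronome effect.
8. Add conventional step or stride fits wherever you compare with published values.

The timings rest on limited visual evidence, so let your own plots decide. This procedure defines the window consistently, but it has not been shown to improve reliability.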